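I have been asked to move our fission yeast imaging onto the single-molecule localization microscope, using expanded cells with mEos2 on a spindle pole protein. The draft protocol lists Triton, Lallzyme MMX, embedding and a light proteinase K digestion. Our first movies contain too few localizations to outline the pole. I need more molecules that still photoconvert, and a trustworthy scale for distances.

Inhibiting Lallzyme's protease is tempting, but precise localizations are useless in a distorted cell. At only 3 U/ml of assayed proteinase K activity, that extra proteolysis seems necessary for even swelling, whichever microscope follows. PMSF stays out.

I'll spare mEos2 by withholding detergent until the wall is gone, which probably limits the enzyme's access to it. I'll also put 0.05% fresh glutathione in the gel mix against polymerization radicals. Because the protease's role is only inferred, I'll verify fivefold increases in cell width and nuclear diameter before recording more movies.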